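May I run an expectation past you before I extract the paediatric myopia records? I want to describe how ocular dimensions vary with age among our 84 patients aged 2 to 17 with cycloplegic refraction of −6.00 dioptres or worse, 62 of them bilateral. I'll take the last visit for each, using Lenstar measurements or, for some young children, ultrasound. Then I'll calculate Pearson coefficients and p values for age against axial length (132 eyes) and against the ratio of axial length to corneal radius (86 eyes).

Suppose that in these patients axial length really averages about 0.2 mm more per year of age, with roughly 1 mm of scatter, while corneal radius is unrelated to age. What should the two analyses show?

I'll start with the size of the signal. If ages are reasonably spread from 2 to 17, their standard deviation is roughly four years. Age then contributes about 0.8 mm of variation against 1 mm of scatter, giving a correlation near 0.6.

Pearson's usual p value assumes independent observations, and fellow eyes are strongly alike. That will overstate the precision without much changing the coefficient. Even if the 86 eyes represented only 43 independent children, a correlation of 0.5 would give p around 0.001, so the conclusion survives.

Biometry also relies on steady fixation and an undistorted cornea, which are harder to obtain in toddlers. Contact ultrasound may read roughly 0.1 to 0.3 mm short, slightly steepening the trend, but that is small beside 3 mm across the age range.

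Could corneal variation swamp the ratio? With a radius near 7.8 mm, the ratio should rise about 0.026 per year. A radius scatter of roughly 0.25 mm, if independent of length, would lower the correlation to about 0.5. Longer eyes tend to have flatter corneas at a given refraction, so I would expect some or all of that loss to be recovered.

I expect both analyses to show clear positive correlations, roughly 0.6 for axial length and 0.5 to 0.6 for the ratio, with p values probably below 0.001. The ratio's coefficient may be somewhat lower if keratometry is missing mainly in the youngest children. I would cluster by patient for the reported p values and describe the slopes as cross-sectional age differences.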